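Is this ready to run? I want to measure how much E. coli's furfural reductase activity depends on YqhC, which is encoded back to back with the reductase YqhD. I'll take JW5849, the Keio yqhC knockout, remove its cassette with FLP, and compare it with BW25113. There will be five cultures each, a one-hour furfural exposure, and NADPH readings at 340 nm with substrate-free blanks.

You are relying on a ready-made alteration right beside something that has to keep working, and nothing in the plan tests whether it does. Interventions often disable more than their target, and the readout can't tell you which loss it reflects. Immunologists meet this pattern when they irradiate iNOS-deficient mice and replace the marrow. Lymph nodes can stop collecting lymphocytes, for reasons still uncertain, and the shortage looks like a failure to multiply.

Your unintended casualty is the enzyme itself. JW5849 lacks the beginning of yqhD as well as yqhC, and FLP won't put it back. Five cultures could agree beautifully on low activity without showing any dependence on YqhC.

So change the strain first. Locate the construction primers' homology arms on the BW25113 genome, as you should before interpreting any library knockout, and see what lies between them. Build a replacement deletion within the yqhC coding sequence, leaving the intergenic region whole, and sequence across it. Run your assay on that strain, the parent and a yqhD knockout. Finally, supply yqhC alone on a plasmid, which should restore any activity lost through regulation.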